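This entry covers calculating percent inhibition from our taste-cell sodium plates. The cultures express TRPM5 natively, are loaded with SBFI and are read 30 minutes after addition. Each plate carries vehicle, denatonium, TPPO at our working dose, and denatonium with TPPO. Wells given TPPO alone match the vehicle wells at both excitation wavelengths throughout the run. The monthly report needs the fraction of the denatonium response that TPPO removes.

These readings arise when sodium binds SBFI and changes its 340/380 nm ratio, R, so any compound that moves sodium or adds fluorescence can contribute. In HGT-1 cells, 500 μM TPPO alone rivals 3 mM caffeine, and the pair roughly doubles a response that TRPM5 silencing largely removes. With nicotine lowering the baseline and 9-phenanthrol overlapping the dye's spectrum, knockdown must lead there. On our plates, TPPO alone matches vehicle, so the usual calculation applies.

1. Average replicate wells within each plate, because dye loading varies between runs.
2. Calculate A = R(denatonium) − R(vehicle), which gives the uninhibited response.
3. Calculate B = R(combination) − R(TPPO), which gives the response remaining from the same baseline.
4. Report 100 × (1 − B/A) as percent inhibition. Summarize across independent experiments, since wells on one plate share a culture.
5. Label the result as the TPPO-sensitive fraction and state the dose. Keep the TPPO-only wells in the layout, because a new dose or cell type may behave differently.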